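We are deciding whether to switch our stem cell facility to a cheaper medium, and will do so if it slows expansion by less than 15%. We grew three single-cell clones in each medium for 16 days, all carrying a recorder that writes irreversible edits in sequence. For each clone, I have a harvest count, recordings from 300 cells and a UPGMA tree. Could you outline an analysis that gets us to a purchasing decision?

Most people would keep each tree, re-date it with an editing model and compare growth. That can inflate a rate twofold or more, possibly because misgrouped cells force divisions too early. The errors need not cancel between media, and could swamp your 15% margin.

Instead, estimate each clone's topology and dates jointly in SciPhy, using a 16-day origin, separate tape rates and unequal insertion probabilities. If computing is scarce, take order-aware UPGMA trees for all six, multiply branches by 16/root height, and fit birth-death-sampling models with the dates locked. This shortcut omits tree uncertainty and may fail if tapes fill early or editing slows.

Leave sampling fractions free, since counted values can bias growth, and repeat with them fixed to see whether the decision changes.

For each clone, take r as birth minus death. Support for this workflow is still thin, so verify that exp(16r) resembles the harvest count and that ln(2)/r is a plausible doubling time. Then divide mean r in the cheaper medium by mean r in the current one. Switch if the ratio's interval, including variation between clones, lies above 0.85.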